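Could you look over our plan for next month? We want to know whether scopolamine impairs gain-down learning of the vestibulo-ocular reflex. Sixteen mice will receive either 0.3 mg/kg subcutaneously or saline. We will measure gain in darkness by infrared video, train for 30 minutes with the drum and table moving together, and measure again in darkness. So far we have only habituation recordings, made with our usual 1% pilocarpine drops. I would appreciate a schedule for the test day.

Change the drops first: add brimonidine 0.2%/timolol 0.5% to pilocarpine for both groups, in every session including baselines. Scopolamine occupies the sphincter receptors that pilocarpine needs, so pupils may stay too wide to track. Carbachol has the same weakness. Brimonidine instead cuts noradrenaline release to the dilator, and treating everyone keeps the drops from masquerading as a learning effect.

This schedule is unvalidated, and the benefit is known only from practical reports, so rehearse it in scopolamine-treated mice in darkness and find the lowest effective dose.

- At minute 0, inject, apply 1–2 μL of brimonidine/timolol to the recorded eye, and blot the excess.
- At minute 5, apply 1–2 μL of pilocarpine and blot again.
- At minute 20, begin testing, training and retesting, with identical timing across groups.
- By minute 90, finish recording.

Correct each calibration for pupil diameter. Watch temperature and alertness, since these drops can sedate and slow the heart, and compare them against pilocarpine alone in saline animals. Scopolamine can lower gain substantially even when tracking is sound.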